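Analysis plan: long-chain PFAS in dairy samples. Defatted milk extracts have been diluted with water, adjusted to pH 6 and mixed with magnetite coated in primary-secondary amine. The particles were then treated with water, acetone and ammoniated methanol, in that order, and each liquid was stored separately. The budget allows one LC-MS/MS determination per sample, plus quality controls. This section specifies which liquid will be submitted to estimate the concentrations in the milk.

The customary choice would be the ammoniated methanol, as with weak anion-exchange cartridges. However, these particles can release long-chain PFAS into plain acetone within 30 seconds, so the later basic fraction probably contains only a remainder and could read falsely negative. We will therefore submit the acetone, in polypropylene vials without PTFE liners. Because this distribution is inferred from limited evidence, we will first measure all three fractions from spiked control milk and blanks. Labelled standards will be added to those controls after elution, so that they cannot mask losses.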